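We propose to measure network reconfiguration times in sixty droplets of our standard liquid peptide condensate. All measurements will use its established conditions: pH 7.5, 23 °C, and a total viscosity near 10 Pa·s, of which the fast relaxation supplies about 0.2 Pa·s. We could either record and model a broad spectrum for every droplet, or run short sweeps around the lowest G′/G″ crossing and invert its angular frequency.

Review: The second option treats a two-part response as having one part. An omitted term normally biases the retained one, so its size matters. In condensates, the crossing shifts towards fast conformational motion, badly understating the network time, when the fast mode has more than about a quarter of the slow mode's viscosity.

The proposal's figures give 0.2 against 9.8, a ratio near 0.02. That is comfortably within the range where the crossover approximates the slow time, here to within several percent. Sixty broad spectra would add little. I recommend the short sweeps, with the inverse crossover frequency reported as the reconfiguration time.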